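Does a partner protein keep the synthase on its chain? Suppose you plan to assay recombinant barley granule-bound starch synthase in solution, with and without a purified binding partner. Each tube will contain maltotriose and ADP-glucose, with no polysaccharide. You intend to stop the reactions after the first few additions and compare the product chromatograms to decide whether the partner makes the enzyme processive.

Run both reactions until products pass seven glucose units (DP7). Even alone, this enzyme looks distributive through DP6, then accumulates DP7 and forms a long tail, so early samples miss the change. At equal glucose incorporation, compare each profile with a one-addition-per-binding model using rates measured at each available length. A mismatch does not prove retention. Also sample DP8 reactions at several low conversions, subtract starting impurities, and extrapolate the fraction of products extended more than once to zero conversion. Report support for partner-enhanced processivity if the partner clearly raises that intercept.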